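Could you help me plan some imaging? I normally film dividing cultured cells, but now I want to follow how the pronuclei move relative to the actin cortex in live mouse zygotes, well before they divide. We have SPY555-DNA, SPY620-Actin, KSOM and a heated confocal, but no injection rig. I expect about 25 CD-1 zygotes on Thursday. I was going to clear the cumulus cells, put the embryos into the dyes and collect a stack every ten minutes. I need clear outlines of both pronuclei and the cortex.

Add one step before the dyes: dissolve the zona pellucida with acid Tyrode's solution. You might expect such small molecules to pass easily through a porous coat, yet mouse zygotes are reported to label much more strongly without it. Going straight into the stain may leave you compensating with extra dye or light, and either can disturb the embryos.

Here is the plan for Thursday. The amounts are workable starting points and have not been shown to be optimal.

1. Place a few cumulus-free zygotes in acid Tyrode's. Keep them in view and lift them out the moment the zona disappears.
2. Rinse them at once through several KSOM drops. Pipette gently, because they will now be sticky and delicate.
3. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes staining more consistent.
4. Wash into medium with both dyes at 1:1,500.
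5. Load the chamber in that medium, then add mineral oil.

Choose your exposures on embryos that have been through all five steps. Values taken from intact zygotes could saturate the images and expose the embryos to more light than they need. If filming might run into mitosis, leave room for the brighter condensed chromosomes.

The improvement is a qualitative observation from one laboratory, made for imaging the first mitosis, so confirm that your pronuclei are clear enough to follow. Stain a few intact siblings alongside and image both groups at the same unsaturated settings. In each channel, subtract background and divide the zona-free intensity by the intact intensity to get your own gain.

Finally, keep unstained embryos with and without the zona, and compare their mitotic timing and cleavage with those you filmed. That separates harm done by the acid from harm done by dye or illumination.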